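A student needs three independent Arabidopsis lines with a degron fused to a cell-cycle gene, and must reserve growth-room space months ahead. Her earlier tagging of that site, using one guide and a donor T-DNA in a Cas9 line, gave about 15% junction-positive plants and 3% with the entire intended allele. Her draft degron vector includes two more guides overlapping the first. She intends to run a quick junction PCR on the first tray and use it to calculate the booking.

The booking can be derived by following how a usable plant arises.

1. Cas9 cuts the target, and repair sometimes copies the donor. A correct join at one end is enough for a junction band. Call the fraction of transformants with that band j.

2. Only a fraction q of those plants carry an allele that is correct throughout. The precise rate is therefore p = jq. Her earlier figures give q = 0.03/0.15 = 0.2.

3. Added guides are meant to raise p by increasing cutting. When one guide is already efficient, however, cutting may not rise, and p can fall severalfold while j barely moves. The loss is then in q. This can happen with repeated or different guides. Saturation of Cas9 and interference with repair are possible, unproven explanations.

4. Junction PCR measures only j, so her quick test cannot reveal that loss. She must measure p directly, counting correct full-length alleles amplified with primers outside both arms.

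5. Among N independent transformants, the number of precise events is approximately Poisson with mean m = Np. The chance of none is exp(−m), which is 5% when m is about 3. One line therefore requires N = 3/p.

6. The chance of fewer than three is exp(−m)(1 + m + m²/2), which is 5% when m is about 6.3. Three lines require N = 6.3/p.

7. At p = 0.03, she needs 210 plants. If the added guides reduced q fourfold, she would need 840, although the first tray would look equally promising.

She should remove the two extra cassettes and book for at least 210 transformants, with a margin because the insert is new. Additions would merit a trial if her single-guide yield were poor.

Step 3 rests on few loci, and findings elsewhere are inconsistent. She can check it by transforming both designs together, measuring indels, and comparing precise counts with Fisher's exact test, remembering that a handful of events gives an uncertain ranking.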